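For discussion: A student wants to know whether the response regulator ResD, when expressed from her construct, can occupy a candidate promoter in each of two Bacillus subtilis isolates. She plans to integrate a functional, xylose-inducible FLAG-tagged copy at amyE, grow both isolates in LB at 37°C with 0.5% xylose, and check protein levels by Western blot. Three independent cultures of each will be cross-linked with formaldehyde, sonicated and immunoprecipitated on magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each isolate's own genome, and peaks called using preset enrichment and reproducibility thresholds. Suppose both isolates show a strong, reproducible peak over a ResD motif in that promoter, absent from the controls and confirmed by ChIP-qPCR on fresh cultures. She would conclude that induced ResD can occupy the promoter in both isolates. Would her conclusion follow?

A ChIP peak measures preferential recovery of a DNA segment, so the issue is whether this promoter could be recovered without tagged ResD sitting there. The antibody might recognise another protein, or the beads might retain sticky, heavily transcribed DNA. Those backgrounds should also appear in the untagged or uninduced samples, where the peak is absent. An abundant tagged protein can itself cross-link incidentally at active genes, but that tends to give broad enrichment across transcribed regions, a poor match for a strong promoter peak over the expected motif.

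Differences in copy number or sequence could also create apparent enrichment, especially in growing cells with extra DNA near the replication origin. Input samples account for copy number, and mapping each isolate to its own genome limits misalignment. Confirmation by qPCR on fresh cultures makes a library or peak-calling artefact unlikely. It shares the immunoprecipitation chemistry, but the controls already address that step.

Xylose induction may raise ResD above its normal concentration and populate sites that the native protein rarely uses, particularly in aerated LB, where activation by ResE may be limited. That would undermine a claim about native occupancy, but her claim concerns only what the induced protein can do. Weak phosphorylation or a hidden epitope would chiefly threaten a negative result, and the tagged protein is functional. Unequal induction between isolates would matter for comparing binding strength, which she does not attempt. Formaldehyde could capture ResD through a partner such as RNA polymerase or native ResD, yet occupancy includes presence within a complex, and the motif favours direct recognition anyway.

Her conclusion very likely follows, and she should go ahead as planned. If induced ResD were absent from this promoter, recovery should resemble the controls, and none of the alternatives convincingly explains a localised signal that depends on both the tag and induction. The risk of error is low for the statement that induced ResD can occupy the promoter in both isolates under these conditions.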